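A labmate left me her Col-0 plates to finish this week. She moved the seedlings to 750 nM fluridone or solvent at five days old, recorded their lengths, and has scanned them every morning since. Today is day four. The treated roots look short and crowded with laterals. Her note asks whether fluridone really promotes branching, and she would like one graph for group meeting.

I should graph lateral counts separately for root formed before and after the move. Her starting lengths let me approximate the boundary by measuring down from each root–shoot junction.

It is tempting to blame the crowding on shortness and check either total number or new growth alone. But fluridone induces extra laterals on the older root, probably through a passing auxin surplus, and sharply reduces them below. A total could come out flat, while new growth would show only inhibition.

I will count emerged laterals and measure length in both parts on every scan, comparing like parts between treatments and concentrating on days three and four. If the upper count exceeds the control's, no denominator can explain it. I would still need to stage primordia before claiming more initiation rather than earlier emergence.

Her graph will have two panels of counts against time. A table will give lengths and overall density, calculated as emerged laterals over the distance from the junction to the youngest one. Next time we will mark the tips.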